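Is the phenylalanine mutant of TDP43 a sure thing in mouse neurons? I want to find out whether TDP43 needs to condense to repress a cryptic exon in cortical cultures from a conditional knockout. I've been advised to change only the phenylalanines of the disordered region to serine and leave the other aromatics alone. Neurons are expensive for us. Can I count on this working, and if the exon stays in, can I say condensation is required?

No to both, although it is the right mutant to start with. In HEK-293T cells it blocks visible condensation while leaving cryptic exon skipping roughly normal and reporter splicing only slightly reduced. It is untested in neurons, so treat that behavior as your working expectation.

Don't add substitutions for insurance. In those human cells, replacing every aromatic flanking the conserved helix damages reporter splicing almost as much as deleting the C-terminal domain. That is at least partly because the two flanking tryptophans support reporter splicing separately from droplet formation. Whether endogenous exons need them is unsettled.

Keep the tryptophans, tyrosine and helix. Compare droplets with wild type at similar nuclear fluorescence, using constructs with GFP in place of the RNA recognition motifs. Then run RT-PCR for your endogenous exon in three groups of knockout neurons: unrescued, given full-length wild type, and given the full-length mutant at matched expression.

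Rescue by a mutant that stays diffuse, the likelier result, means your exon does not need bulk condensation. If only wild type rescues, seek a second noncondensing mutant and test it before attributing the failure to condensation.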